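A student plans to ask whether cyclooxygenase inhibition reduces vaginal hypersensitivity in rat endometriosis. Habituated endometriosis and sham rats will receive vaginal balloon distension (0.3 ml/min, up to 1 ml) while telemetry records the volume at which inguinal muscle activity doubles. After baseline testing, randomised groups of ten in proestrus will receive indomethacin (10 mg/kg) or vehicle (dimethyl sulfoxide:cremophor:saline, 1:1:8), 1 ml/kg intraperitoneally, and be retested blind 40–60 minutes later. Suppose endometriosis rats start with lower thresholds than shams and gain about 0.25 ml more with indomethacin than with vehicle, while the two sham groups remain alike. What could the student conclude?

If this result were misleading, the likeliest source would be the step from muscle activity to sensitivity. A drug that dulled movement or relaxed the vaginal wall could raise the threshold volume without reducing nociception. The unchanged shams argue against both, unless their thresholds were already at the 1 ml limit, where a general effect would be invisible and every control would still look fine.

For that ceiling to explain the apparent selectivity, most shams would have to respond only near maximum inflation or not at all. Distension approaching 1 ml is a substantial stimulus for a rat, so measurable sham thresholds are more likely, and the baseline records will show this directly. Indomethacin is also neither a sedative nor a skeletal muscle relaxant, and its intestinal injury generally takes hours to develop. A change in wall compliance would have to accommodate an extra quarter of the entire inflation range, in endometriosis rats alone, which is possible but unlikely. Even a ceiling would weaken only the claim of selectivity, leaving the improvement over vehicle intact.

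Attribution to cyclooxygenase is the other step the controls cannot test. However, 10 mg/kg should inhibit both isoforms strongly within this interval, and reduced prostaglandin sensitisation explains the pattern without requiring another target.

The student could therefore conclude that indomethacin acutely reduces endometriosis-associated vaginal hypersensitivity in proestrous rats, raising the reflex threshold by about 0.25 ml relative to vehicle with no detectable effect in shams. This supports a contribution from cyclooxygenase products, although it does not identify the isoform or site of action, or show lasting benefit.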